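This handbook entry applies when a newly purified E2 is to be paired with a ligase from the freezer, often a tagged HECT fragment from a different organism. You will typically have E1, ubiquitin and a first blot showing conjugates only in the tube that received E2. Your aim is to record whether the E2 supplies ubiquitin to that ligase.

1. Make the catalytic cysteine-to-alanine mutant, purify it identically and check folding. It is essential because omission cannot separate catalysis from mere presence. Inactive E2 can elicit HECT conjugates, though this is thinly documented.

2. Charge both forms without ligase or partners, which can deplete thioester. Use 2.5 µM E2, 300 nM E1, 20 µM ubiquitin and 5 mM ATP in magnesium buffer, for up to ten minutes at room temperature. Only wild type should show a reducible band 8.5 kDa higher on nonreducing gels.

3. Compare equal amounts in ligase reactions, blotting reduced samples for ubiquitin. Include E1, E2, ligase and ATP omissions, but never at the mutant's expense.

4. Test a compatible RING ligase if available, because it relies on E2 chemistry.

5. Assay Ubc13-type enzymes with and without their variant partner, which changes the products. Check for monoubiquitination and free chains, including 17 kDa di-ubiquitin, before recording inactivity.

6. Record transfer only with both charging and a cysteine-dependent smear. A mutant smear is inconclusive, so reduce time or concentrations and retest.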